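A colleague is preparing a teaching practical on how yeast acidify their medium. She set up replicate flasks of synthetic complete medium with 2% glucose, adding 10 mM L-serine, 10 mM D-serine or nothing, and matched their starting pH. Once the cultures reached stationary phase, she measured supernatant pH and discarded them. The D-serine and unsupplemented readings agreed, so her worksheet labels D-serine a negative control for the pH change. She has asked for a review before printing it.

The label is appropriate. It would become misleading if unchanged pH were taken to mean unchanged survival, because 10–30 mM D-serine can prolong stationary-phase lifespan, though less than L-serine does. Her practical ends at the pH reading and makes no claim about lifespan. The unsupplemented flasks directly support her control for the one outcome being measured.

She should go ahead with the usual analysis, plotting each flask's pH and reporting the mean differences between conditions with confidence intervals. The worksheet can be printed as written.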